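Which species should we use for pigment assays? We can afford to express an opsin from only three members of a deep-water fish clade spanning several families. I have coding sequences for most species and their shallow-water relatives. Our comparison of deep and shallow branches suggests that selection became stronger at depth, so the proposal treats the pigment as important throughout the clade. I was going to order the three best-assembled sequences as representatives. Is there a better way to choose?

First find out whether that stronger selection applies to every family, because your choice depends on it. In RELAX, test dN/dS equals reference dN/dS to the power K, and all test branches share that exponent. One family can produce significant intensification (K above 1) for the entire clade while another at similar depths is significantly relaxed (K below 1). Your three representatives might all come from either one. There is too little evidence to say how often this occurs, but checking needs only computer time.

1. Confirm any early stops, frameshifts or splice-site changes and mark them on the phylogeny. Unshared ones hint at separate losses. Keep broken copies that align, masking the disrupted codons.
2. Commit to groups now, using families or the deepest reliable splits, even if all reading frames are open. Avoid groups with just a few short branches.
3. Fit RELAX to the full deep-water clade, regarding the answer as tentative.
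4. Fit it again for each group, counting internal branches as test. Always name the same shallow-water reference and leave the other deep-water groups unlabelled, so that they stay out of the comparison. Correct for multiple tests.
5. Read the direction of each K alongside its p-value. If they agree, your summary stands. If they clash, remove the clade-wide statement from the proposal, give results per group, and see whether the pooled signal survives without its likely source.
6. Cross-check against branch-model dN/dS and your mapped mutations. An intensified group containing pseudogenes may be misaligned or still mixed. Refit without pseudogenes to assess the intact copies, and analyse other visual genes using the same groups to judge whether this opsin is unusual.

If the families agree, choose good assemblies spread across them. If they differ, include intact copies from both an intensified and a relaxed family. Relaxed genes can still make working pigment, so that assay is worth doing. Treat families with nonsignificant results as unknowns.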